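An empty disk of lipid and protein, a few nanometres thick, can increase the number of mouse blood progenitors in a dish. Nobody knows why. When such disks carry a signalling protein, comparison with buffer assigns their contribution to the cargo.

Similarly, a shortened enzyme that builds chains of the protein ubiquitin can require a ubiquitin carrier, yet work with one that cannot carry anything. Omitting the carrier falsely suggests that its chemistry matters. Both comparisons confuse one property with the entire addition.

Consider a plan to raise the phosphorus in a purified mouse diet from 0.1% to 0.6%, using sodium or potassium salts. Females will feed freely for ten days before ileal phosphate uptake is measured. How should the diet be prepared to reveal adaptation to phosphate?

Phosphate cannot be added by itself, so its companions may borrow its credit. A dihydrogen salt brings acid much as cargo brings a disk, and a sodium control leaves that acid unmatched. In rats, acidic high-phosphate diets can raise intestinal uptake after a sudden switch or with restricted mealtimes, though not with free feeding, and the rise has not been reproduced at matched pH. The evidence is mixed and acid's role unproven, so a misleading rise in freely fed mice is only a possibility to rule out.

No inactive phosphate is available as a control, so match the acidity instead. Start with 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram. Adjust both diets to pH 7.2 in identical slurries and balance their cations. Check whether mice are susceptible by feeding a dihydrogen-only version alongside, and withhold credit from phosphate for any rise confined to that group.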